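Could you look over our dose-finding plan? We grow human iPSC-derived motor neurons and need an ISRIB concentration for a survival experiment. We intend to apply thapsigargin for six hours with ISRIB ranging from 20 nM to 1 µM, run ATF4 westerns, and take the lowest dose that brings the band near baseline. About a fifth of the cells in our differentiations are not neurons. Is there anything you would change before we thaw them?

I would choose the dose by recovery of neuronal protein synthesis, because an effective dose may never clear that band. Rat cortical neurons given 100 nM thapsigargin can keep nearly all their ATF4 with 500 nM ISRIB, even as translation partly returns. Support for this is limited and varies between laboratories, so find out whether your human cells behave that way.

1. Titrate thapsigargin until translation is clearly repressed. Then compare vehicle, thapsigargin, thapsigargin with each ISRIB dose, and thapsigargin with the PERK inhibitor GSK2606414 at 2 µM. The inhibitor should lower ATF4 even if ISRIB cannot.
2. Run HEK293 cells alongside. Good ISRIB at 500 nM should block their ATF4 response to 100 nM thapsigargin.
3. At five hours, move the neurons to methionine-free medium containing their treatments and 50 µM homopropargylglycine for 30 minutes. Fix, attach a fluorophore by click chemistry, and measure individual neurons, with cycloheximide wells as the negative control. Spend most of your replicates here.
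4. Stain sister wells for ATF4 and MAP2 at roughly 6 and 24 hours. Subtract background and report nuclear ATF4 for cells with and without MAP2. Your non-neuronal fifth could otherwise produce a dose response on the western that you would credit to neurons.
5. Probe CHOP and heme oxygenase 1 to see whether they persist along with ATF4.
6. At every dose, express each readout as a fraction reversed: (thapsigargin − thapsigargin with drug)/(thapsigargin − vehicle).

Take forward the lowest dose at which translation recovery levels off, even if that recovery is incomplete. If neuronal ATF4 falls in step, you can use it as a marker under these conditions. If it stays high and survival later improves, that alone will not show that the retained ATF4 protected the cells.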